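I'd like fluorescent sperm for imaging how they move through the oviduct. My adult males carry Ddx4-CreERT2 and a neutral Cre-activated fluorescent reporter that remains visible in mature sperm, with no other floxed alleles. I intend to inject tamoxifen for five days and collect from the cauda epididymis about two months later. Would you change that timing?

Two months is appropriate. Early collection matters when Cre removes something spermatocytes need, as with Hnrnpa2b1, where deficient cells die and late pachytene is nearly empty six days after dosing. Your Cre only switches on a harmless label, so the labelled cells go on developing. They need roughly five weeks to progress from spermatogonia to sperm, plus a week or two in the epididymis, and harvesting within days would give you unlabelled sperm. Induce as planned, collect at two months, and check the fluorescent fraction against an uninduced male as you set up the imaging.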